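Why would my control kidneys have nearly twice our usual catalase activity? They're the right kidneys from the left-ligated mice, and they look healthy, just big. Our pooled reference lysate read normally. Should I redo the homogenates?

Don't redo them yet. The likeliest explanation is that these kidneys aren't normal controls. After left ligation, the right kidney takes on extra work, hypertrophies and shares the injured animal's circulating signals, so its catalase can rise even though it looks healthy. Your normal reference lysate argues against an assay fault, although twofold is large enough that I'd check the preparation before crediting compensation.

- Check the denominator. Activity per kidney rises with size, so compare per mg protein, and repeat the protein assay alongside the reference.
- Compare the regions sampled. Catalase is concentrated in proximal tubules, so cortex reads higher than pieces containing much inner medulla.
- Look for differences in handling. Red homogenates suggest catalase from retained blood, while extra detergent or sonication releases more from peroxisomes.

Rerun a few existing homogenates at two dilutions, alongside sham or unoperated kidneys matched for age, sex and strain and prepared identically. If only the contralateral kidneys are high, the difference is probably biological. If the shams are high too, suspect preparation or the cohort. Fresh homogenates are worthwhile only if sampling or extraction differed, and they won't fix poor perfusion.

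Report these as contralateral kidneys and use time-matched shams as your baseline, since an elevated control would exaggerate any loss on the ligated side. Do the same for your other endpoints, because mitochondrial function can fall in both kidneys, and comparing sides hides whatever they share.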